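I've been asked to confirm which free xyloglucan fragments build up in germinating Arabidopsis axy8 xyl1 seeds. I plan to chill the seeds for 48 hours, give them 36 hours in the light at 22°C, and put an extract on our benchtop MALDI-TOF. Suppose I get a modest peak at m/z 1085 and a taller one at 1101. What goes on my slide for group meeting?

Most people would begin by labeling the pair as sodium and potassium adducts of XXXG. I can't stop there, because germinating seeds of this genotype yield oxidized XXXG in their extracts. With sodium it comes at 1101.333, and our instrument won't separate that from ordinary XXXG with potassium at 1101.312.

My cheapest move is to respot with excess sodium. A potassium peak should shrink against 1085. If 1101 holds up, I need negative-mode LC-MS/MS.

For that, I'll extract without glycanase, adjust to 70% ethanol, and run size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid. At high resolution, I'll look for unmodified XXXG at 1061.341 and the oxidized form at 1077.336. Fragmenting the latter should give 941, a loss of 136 where the ordinary sugar loses 120.

Whether the oxygen arrives in the seed or in my tube is unsettled, so I'll also spike unmodified XXXG into wild-type seeds before grinding.

Until those runs are done, my slide will describe 1101 as potassium-bound XXXG, sodium-bound oxidized XXXG, or both.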